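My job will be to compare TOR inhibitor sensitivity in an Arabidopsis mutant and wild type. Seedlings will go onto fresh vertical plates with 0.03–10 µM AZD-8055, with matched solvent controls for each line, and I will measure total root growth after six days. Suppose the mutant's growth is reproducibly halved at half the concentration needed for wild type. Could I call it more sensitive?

I would be summarising nearly a week with one measurement, which misleads if the response dies away and normal growth fills the remaining time. Rapamycin at 10 µM can do that within two days, possibly by precipitating, and so needs daily marks and an early comparison.

But that distortion requires inhibition to fade, and my compound is AZD-8055, which keeps inhibiting Arabidopsis roots on plates. Total growth is a fair summary, and this dose series can resolve a twofold shift.

I will keep the endpoint, normalise each line to its own control, and estimate the half-inhibitory concentrations with uncertainty from replicate plates. A clear twofold reduction would support greater sensitivity to TOR inhibition.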